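A membrane biochemist would naturally assume that a protein which stays in water, when offered a detergent layer, has no lipid anchor. Yet clumped proteins can stay behind with their anchors attached, probably buried inside the clump. Unfolding them first sends them into the detergent. A test that needs contact with a feature reports only the exposed portion.

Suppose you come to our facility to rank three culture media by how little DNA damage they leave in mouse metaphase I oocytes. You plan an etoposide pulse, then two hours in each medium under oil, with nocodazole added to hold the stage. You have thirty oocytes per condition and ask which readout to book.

Your treatment can rearrange the material that carries the target, and rearrangement can put a target beyond a probe's reach. Here DNA ends correspond to the anchor, and the TUNEL labelling enzyme to the detergent. Damaged bivalents recovering without microtubules become disorganised, and TUNEL can fall while damage remains, probably through restricted access. The winning medium might merely hide breaks best.

We recommend booking comet assays, in which lysis removes the dependence on enzyme access. Include undamaged and freshly damaged samples, and rank the media by the fraction of induced damage remaining. Add neutral comets for claims about double-strand breaks. If you also want TUNEL, score cruciform bivalents in the recovered groups and treat unconfirmed drops as probable under-detection. Drug-only and freshly damaged controls cannot validate it, because the disorganisation develops when damaged oocytes recover without a spindle.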